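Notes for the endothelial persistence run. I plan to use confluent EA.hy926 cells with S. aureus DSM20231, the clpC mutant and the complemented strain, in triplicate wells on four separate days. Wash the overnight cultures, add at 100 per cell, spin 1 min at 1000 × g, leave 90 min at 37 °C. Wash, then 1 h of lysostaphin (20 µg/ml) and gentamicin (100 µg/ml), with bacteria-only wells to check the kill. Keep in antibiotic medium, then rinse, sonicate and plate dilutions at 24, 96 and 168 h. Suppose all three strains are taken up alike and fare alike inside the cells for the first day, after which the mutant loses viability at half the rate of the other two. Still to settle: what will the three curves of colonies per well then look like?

To become a colony, a bacterium must enter a cell, stay alive in a cell that remains attached, and survive harvesting. Uptake and the first day are equal by assumption, and lysostaphin and gentamicin remove bacteria left outside, so the strains start level at 24 h.

The first other exit is host cell lysis or detachment, which exposes bacteria to the antibiotics or removes them in the rinse. An equal loss across strains would steepen all three curves, leaving the ratio between their counts intact but bringing the slopes closer than two to one. Erasing the separation would require mutant-infected cells to be lost considerably faster, and nothing given suggests that. Counting attached cells at each harvest would show how much this route contributes.

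Gentamicin also enters cells slowly over a week and may contribute to killing, but any such killing is already part of the stated viability rates. It limits interpretation to persistence under antibiotic cover without changing the predicted order.

At plating, persisters may form small, slow colonies that are overlooked. These would have to make up a large and unequal share of survivors to hide a severalfold gap, and reading plates again at 48 to 72 h largely removes the risk.

The curves should therefore coincide at 24 h and then fan out, all falling, with wild type and complement together and the mutant increasingly above them. With steady rates and an intact monolayer, they will be roughly straight on a logarithmic axis, the mutant having half the slope. For illustration, if wild type falls to 10% of its 24 h count at 96 h and 1% at 168 h, the mutant will retain about 32% and 10%, a gap widening from about threefold to tenfold.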